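In a synthetic DNA hairpin carrying one thymine glycol, an oxidized thymine, a qPCR primer that covers the lesion and ends one nucleotide past it (+1) suppresses amplification by non-proofreading Taq up to about 50-fold relative to undamaged DNA. The usual design, ending the primer before the lesion so the polymerase must copy through it, still discriminates but less well, as does ending opposite it (0). More unrepaired DNA then looks repaired.

The lesion may distort the primer's terminal base pair and hinder extension, or it may mainly weaken annealing.

Start at +1, with an A opposite the lesion and each primer at 200 nM. Use a non-proofreading mix such as Power SYBR, because proofreading enzymes shrink the damaged-to-undamaged gap from nearly six cycles to about one.

Add touchdown cycling: 10 cycles from 64 °C, falling 0.4 °C per cycle, then 30 at 60 °C. This widens the gap to about seven cycles, leaving roughly 1% background. Keep template between about 1 attomole and 1 femtomole. Less gives false positives, and more gives signal during touchdown. For more sensitivity, make the primer's 3′ base a locked nucleic acid. One widens the gap to about ten cycles but slows amplification, while two nearly abolish it.

To measure repair, include a lesion-free reference amplicon on the same molecule. Subtract its threshold cycle from the test amplicon's, then subtract the same difference for an undamaged control to get ΔΔCt. Assuming doubling each cycle, the apparent repaired fraction is f = 2^(−ΔΔCt). Correct it as (f − b)/(1 − b), where b is f for untreated damaged DNA.

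In a related hairpin, an overlapping primer discriminates poorly for hydroxycytosine and hydroxymethylcytosine at +1, ethenoadenine at +2, and uracil and 8-oxoguanine at 0. Cleaving beforehand with the repair enzyme Fpg makes 8-oxoguanine detectable. Ordinary primers suffice for fully cleaved lesions and for strong polymerase blockers, such as a thymine dimer or an abasic (missing-base) analog.

Whether +1 beats longer overlaps, or wins with other sequences, Taq mixes or lesions, isn't established. For a new assay, run equal amounts of damaged and undamaged template on one plate, normalized to the reference. Compare a primer ending several bases early with primers ending at −1, 0, +1 and +2.

If every gap is small, check lesion purity, exclude proofreading activity and confirm that the undamaged complementary strand cannot amplify. Then try touchdown, if omitted, or enzymatic cleavage at the lesion. Otherwise, keep whichever primer gives the widest gap while amplifying undamaged DNA well.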